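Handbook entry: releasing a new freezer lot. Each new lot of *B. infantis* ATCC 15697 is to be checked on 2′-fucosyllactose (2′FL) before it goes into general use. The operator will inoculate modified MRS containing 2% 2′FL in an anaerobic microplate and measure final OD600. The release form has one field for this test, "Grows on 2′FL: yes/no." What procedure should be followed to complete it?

Use the routine 2% test. This strain reaches nearly twice the OD at 0.4–0.8% 2′FL, so a concentration series is needed when grading how strongly it grows. The release form asks only whether it grows, and growth at 2% is clear.

1. Inoculate three wells of the 2% medium with washed cells. Washing limits sugar carried over from the starter.
2. Inoculate three wells without added sugar. These show how much growth the base medium supports.
3. Include uninoculated wells and wells of an approved lot. The former reveal contamination and supply the blank, while the latter confirm that the medium and atmosphere support growth.
4. Incubate anaerobically for 72 hours, then resuspend and read. Settled cells give uneven readings.
5. Compare the new lot's OD with and without 2′FL. A clear increase is a valid positive, however much higher another concentration would take it.
6. If that increase is present and the controls behave as expected, enter "yes" and sign the form.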